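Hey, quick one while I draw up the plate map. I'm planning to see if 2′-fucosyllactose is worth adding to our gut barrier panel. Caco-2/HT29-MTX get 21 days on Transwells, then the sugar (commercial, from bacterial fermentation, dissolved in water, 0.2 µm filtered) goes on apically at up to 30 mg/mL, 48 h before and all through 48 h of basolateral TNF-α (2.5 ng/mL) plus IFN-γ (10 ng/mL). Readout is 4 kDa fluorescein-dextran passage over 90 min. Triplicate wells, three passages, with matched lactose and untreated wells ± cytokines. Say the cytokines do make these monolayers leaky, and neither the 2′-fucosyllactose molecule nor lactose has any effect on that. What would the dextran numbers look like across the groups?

You'd get two tiers. Wells without cytokines would pass little dextran, and all the cytokine wells would pass more, by about the same amount whether they had 2′-fucosyllactose, lactose or no sugar.

The thing that could undo that is fermentation carryover, since your filter won't remove endotoxin or small metabolites. To fake protection, though, a contaminant would have to counter two days of direct basolateral cytokine signalling. Commercial material is extensively purified, and what remains is mostly lactose and related sugars. Trace endotoxin is a poor candidate because these differentiated monolayers respond weakly to it apically, and any response would tend towards more leak. Metabolites such as acetate generally need millimolar levels to help the barrier, and even 0.01% residue at your top dose would be only roughly 50 µM.

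So the two tiers hold. Expect a flat 2′-fucosyllactose dose response, overlapping lactose and the corresponding untreated wells within normal well and passage scatter. Your plate map is fine as planned.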